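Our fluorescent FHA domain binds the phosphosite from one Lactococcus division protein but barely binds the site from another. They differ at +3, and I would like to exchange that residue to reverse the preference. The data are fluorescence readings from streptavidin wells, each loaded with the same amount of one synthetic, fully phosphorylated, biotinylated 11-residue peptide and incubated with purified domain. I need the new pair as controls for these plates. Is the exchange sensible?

Signal in these wells comes from domain that binds an immobilized peptide and survives washing. It therefore reflects the phosphothreonine and its neighbors, among which +3 is often the main determinant of FHA preference.

Motif exchanges become unreliable when whole proteins recruit a sensor in cells. There, a distant surface may help hold the domain, or one substrate may supply most of the accessible phosphothreonine. Your wells contain single short peptides, equally loaded and fully phosphorylated. The rest of each protein is absent, and neither site has an advantage in supply. Go ahead with the exchange.

Order both variants with the same length, linker, and biotin position as their parents. Titrate the domain against all four peptides on one plate, with replicate wells and identical washes. Subtract the signal from matching unphosphorylated peptides and compare the curves. Look for weaker binding to the former favorite and stronger binding to the other site. If the reversal is partial, exchange the neighboring residues too, and keep the best separated pair as your controls.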